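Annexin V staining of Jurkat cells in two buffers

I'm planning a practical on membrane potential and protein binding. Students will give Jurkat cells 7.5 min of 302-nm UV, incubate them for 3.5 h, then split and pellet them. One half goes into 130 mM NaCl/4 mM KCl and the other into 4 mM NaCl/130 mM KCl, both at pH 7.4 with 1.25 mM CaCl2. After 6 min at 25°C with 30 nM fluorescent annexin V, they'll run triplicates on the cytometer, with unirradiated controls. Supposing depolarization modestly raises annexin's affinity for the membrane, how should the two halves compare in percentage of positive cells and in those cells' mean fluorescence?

Let's separate the two readouts. The percentage positive tells us how many cells have exposed phosphatidylserine, and we largely fix that before splitting the culture. Their brightness depends on how many sites each cell has and what fraction annexin occupies.

Could high potassium add sites? Depolarization can influence lipid scrambling, but to rival the affinity effect it would have to raise exposure appreciably within minutes at 25°C, in cells that have already had 3.5 hours to scramble. That seems unlikely, and our unirradiated controls would reveal any general induction by the buffer.

We should also ask whether binding is saturated, since higher affinity would then add little. Annexin binding depends steeply on calcium, and 1.25 mM is half the usual kit concentration. With 30 nM protein, we can reasonably expect partial occupancy and room for an increase.

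So we expect about the same percentage of positive cells in both halves, with higher mean fluorescence among the positives in 130 mM KCl. A few dim cells may cross the gate, but the main change should be a rightward shift of the positive peak. Unirradiated cells should remain mostly negative in both buffers.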